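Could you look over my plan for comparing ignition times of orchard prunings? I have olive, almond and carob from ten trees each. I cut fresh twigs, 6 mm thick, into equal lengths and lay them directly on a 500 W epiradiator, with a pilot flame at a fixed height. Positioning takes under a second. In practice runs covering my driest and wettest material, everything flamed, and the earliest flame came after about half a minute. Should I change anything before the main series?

Laying samples on the disc is the usual approach, and its weakness is that fine fuels such as grass leaves can ignite on contact, leaving no delay to compare. Those fuels need milder heating, on mesh about 1 cm above the disc. Your twigs are 6 mm thick, however, and even the quickest took about half a minute. Placement is a tiny part of that interval, so carry on with direct contact.

1. Let the disc reach a stable temperature before each run, and keep the pilot flame and ventilation constant.
2. Match twig diameter, length and arrangement across species.
3. Keep the prunings sealed and test them within 48 hours, in random order. Weigh, dry and reweigh spare pieces, because moisture may explain much of any difference.
4. Time each run from placement to the first flame on the sample, recording any failures separately.
5. Use your practice variance to check that ten trees is enough, then compare species with trees as replicates.

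Report the sample position, disc temperature and pilot flame so that readers know which other measurements are comparable.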